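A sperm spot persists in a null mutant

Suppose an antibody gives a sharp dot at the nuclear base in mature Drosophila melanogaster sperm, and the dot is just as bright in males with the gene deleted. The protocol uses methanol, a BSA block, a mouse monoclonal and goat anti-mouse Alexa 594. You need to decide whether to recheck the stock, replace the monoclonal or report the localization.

**Suspect the secondary first.** Most fluorescent IgG secondaries from goat or donkey label this part of mature fly sperm without help from a primary, so the dot can survive deletion of your target.

**Test it on two slides.** Give one slide of mature sperm your usual secondary alone, and give the other no antibody. Process and image them identically. A dot confined to the secondary slide reveals the artifact. Do not substitute spermatocytes or early spermatids, whose centrioles can remain blank with a conjugate that labels sperm.

**Change the reagent.** Use a chicken IgY or alpaca VHH anti-mouse secondary to avoid this background. An occasional IgG conjugate is clean, but moving from goat to donkey or picking another dye is not dependable.

**Repeat the comparison.** The protein could still be present beneath the background in wild-type sperm. Hold the localization claim, restain both genotypes with the new secondary beside a no-primary slide of mature sperm, and report the dot if it now depends on the gene.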